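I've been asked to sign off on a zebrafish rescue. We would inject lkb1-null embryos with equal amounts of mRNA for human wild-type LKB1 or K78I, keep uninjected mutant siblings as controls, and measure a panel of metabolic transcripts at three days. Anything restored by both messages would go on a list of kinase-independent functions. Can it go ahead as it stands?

I notice that the list rests on an activity being absent, and nothing measures that absence. Interventions meant to abolish something often just shrink it, and the system may respond to what is left. Speech researchers meet this when software set to erase vowel variation from headphone feedback leaves a good deal, probably through tracking errors. Unchanged speech corrections then look independent of hearing.

My version of that software setting is the mutation. If it leaves some catalysis, especially with plentiful injected message, my list will be too long.

So it isn't ready. K78I reportedly has about a tenth of normal activity. In mouse tumors it largely restores transcription while failing to restrain growth, which suggests that gene expression needs little activity. I can only suspect the same in fish.

I'll add inactive D194A and match protein levels by blot. I'll compare phospho-AMPK across all groups, diluting wild-type-rescued lysate into mutant lysate to check detection below 10%. D194A should match the uninjected mutants. If it does, transcripts that it also restores can go on the list. Those restored by K78I but not D194A I'll describe as probably needing low activity.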